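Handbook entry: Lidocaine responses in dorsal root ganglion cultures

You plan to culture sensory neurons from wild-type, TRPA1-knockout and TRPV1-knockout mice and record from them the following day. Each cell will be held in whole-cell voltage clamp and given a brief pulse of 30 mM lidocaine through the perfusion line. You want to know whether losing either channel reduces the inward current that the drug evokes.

The readout here is membrane current, and that determines whether 30 mM is suitable. This concentration causes trouble when the readout is release of the neuropeptide CGRP from mouse sciatic nerve. It releases peptide by a route that needs neither channel, and wild-type output also drops, so even double knockouts look normal. That assay calls for 10 mM. Calcium imaging at 30 mM also picks up a channel-independent signal and misses loss of TRPV1 alone. Patch clamp, however, detects loss of either channel at 30 mM, so the usual procedure applies.

1. Dissolve lidocaine hydrochloride monohydrate at 8.66 mg/mL in external solution, and adjust the pH to 7.4. This gives 30 mM and keeps acidity from becoming a second stimulus.
2. Culture all three genotypes alike, and choose cells by the same size criteria. Sensory neurons vary in the channels they express, so uneven selection could imitate a genotype effect.
3. Use one holding potential throughout, such as −60 mV, and wait for a steady baseline. Currents can be compared fairly only at the same driving force.
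4. Apply external solution alone through the perfusion line. This reveals any artefact caused by the flow.
5. Apply lidocaine for the same brief period to every cell, then wash. Use a fresh coverslip for each recording, since earlier exposure can alter the response.
6. Subtract the holding current from the peak current, and divide by cell capacitance. This allows for differences in cell size.
7. Compare each knockout with wild type, using cultures from several mice per genotype. Cells from one animal are not independent replicates of a genotype.

Keep the pulse at 30 mM, and read a reduced current in a knockout as evidence that the missing channel contributes.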